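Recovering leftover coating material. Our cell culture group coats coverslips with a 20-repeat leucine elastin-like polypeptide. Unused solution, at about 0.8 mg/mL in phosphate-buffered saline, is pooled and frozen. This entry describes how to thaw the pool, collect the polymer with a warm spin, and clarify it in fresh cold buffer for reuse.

1. After thawing, bath sonicate on ice, since stored stocks may contain aggregates.
2. Keep the warm collection short and chill the pellet immediately. Unlike longer versions, this polymer can stay clumped well below its assembly temperature, especially above about 0.4 mg/mL.
3. Add over 2.5 mL of cold buffer per milligram, then bath sonicate on ice for 30 minutes before clarifying. With mixing alone, the spin may remove your polymer.
4. Spin a sample first and compare its fractions by gel, because laboratories report mixed outcomes. Sonicate longer if polymer still pellets.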